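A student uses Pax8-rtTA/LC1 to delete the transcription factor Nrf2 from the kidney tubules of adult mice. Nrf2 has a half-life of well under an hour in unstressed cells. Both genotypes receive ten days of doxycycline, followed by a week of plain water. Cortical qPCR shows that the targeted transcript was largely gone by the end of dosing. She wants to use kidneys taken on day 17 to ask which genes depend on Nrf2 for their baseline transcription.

A protein disappears after gene deletion at a pace set by its own turnover and by replacement of the cells containing it.

**Question 1. When does that make an early kidney sample misleading?**

It does so when the protein is stable, as some membrane transporters are. Tubular cells are rarely replaced, so most of a cortical transporter can remain at two weeks despite very low mRNA. One would then plan for about five weeks with a booster, and measure protein loss in cortex on its own.

**Question 2. Does this student face that difficulty?**

She does not, because Nrf2 is degraded so quickly. Even a one-hour half-life would leave less than 1% of the original pool after seven hours. Her recombined cells have had at least a week to lose it.

**Question 3. How should she proceed?**

She should use the day 17 kidneys, validate the knockout as she normally would, and compare cortical transcripts with those of the doxycycline-treated controls. Holding mice until week five would remove no meaningful amount of additional Nrf2.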